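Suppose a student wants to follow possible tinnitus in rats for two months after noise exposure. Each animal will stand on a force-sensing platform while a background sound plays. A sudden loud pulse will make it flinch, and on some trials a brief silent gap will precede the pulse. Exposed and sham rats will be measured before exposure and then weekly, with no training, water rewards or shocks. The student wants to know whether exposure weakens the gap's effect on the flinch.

Startle, and its reduction by a preceding gap, occur without any training. The three questions below build on that fact.

**1. Does the student need to add shocks to keep the measurement valid?**

No. That concern belongs to tasks in which rats have learned to withhold licking during silence. There, mild, capped, intermittent shock is kept through weeks of daily testing, because tinnitus-like licking survives it in many rats while shams stay suppressed. In spaced, shock-free lick sessions, even shams exceed their baseline cutoff, on limited evidence. Whether they lack shock or practice is unsettled. Neither possibility matters here, because these rats have no trained suppression to maintain.

**2. How should the data be collected and analyzed?**

Let each rat settle on the platform, then present gap and no-gap trials in random order at varying intervals. Keep the background sounds, pulse and timing the same for both groups and at every visit. For each rat and background band, calculate:

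Gap ratio = mean startle amplitude with a gap ÷ mean startle amplitude without a gap.

A ratio well below one means that the gap inhibits startle, and a ratio near one means that it has little effect. Subtract each rat's pre-exposure ratio from its later ratios. Compare those changes between exposed rats and shams measured in the same weeks, treating visits as repeated measures on each animal.

**3. What must be checked before interpreting a higher ratio?**

Measure hearing thresholds, because a rat that hears the background poorly may miss the gap. Inspect the no-gap amplitudes too, because noise exposure can weaken startle itself and make the ratio unreliable. If both are satisfactory, a larger rise in exposed rats indicates impaired gap inhibition, which is compatible with tinnitus but does not prove it. The student should make these checks and run the weekly sessions without shock, as planned.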